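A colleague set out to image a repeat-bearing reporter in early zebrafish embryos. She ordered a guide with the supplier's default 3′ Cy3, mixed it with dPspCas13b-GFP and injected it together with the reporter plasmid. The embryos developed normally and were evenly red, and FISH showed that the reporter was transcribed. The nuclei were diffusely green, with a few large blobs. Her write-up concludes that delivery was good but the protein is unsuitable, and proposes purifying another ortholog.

The protein should not be rejected on this attempt. In a PspCas13b guide, the 3′ end belongs to the direct repeat, which the protein has to recognize. Cy3 in that position can prevent labeling that even a plain guide would give. Red embryos show only that dye arrived, and the large blobs are probably nucleolar aggregates.

She should keep the spacer sequence and move the dye to its free end, ordering HPLC-purified 5′-Cy3-spacer-repeat-3′-OH with no changes to the repeat. This placement generally gives better contrast than an unmodified guide. If she wants 2′-O-methyl phosphorothioate as well, it goes on the first three spacer nucleotides.

She can then inject about 1 nL containing 5.6 µM protein, 8.4 µM guide and 50 ng/µL plasmid at the one-cell stage. Because the repeat-end effect has been little tested, she should run the old guide, an unmodified guide and a non-targeting guide alongside. Small green nuclear puncta that match FISH, and are missing with the old guide, would support this diagnosis.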